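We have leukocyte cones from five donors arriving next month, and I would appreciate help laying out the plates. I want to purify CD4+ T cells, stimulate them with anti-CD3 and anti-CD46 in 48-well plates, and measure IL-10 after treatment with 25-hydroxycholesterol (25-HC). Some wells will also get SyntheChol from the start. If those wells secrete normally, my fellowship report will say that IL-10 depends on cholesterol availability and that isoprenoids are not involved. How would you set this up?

Plan to collect RNA from the rescue wells as well as supernatant. In this system, SyntheChol added with 25-HC restores SREBP-2 target transcripts along with IL-10. Your proposed sentence assumes that the pathway stays repressed, so normal secretion alone will not support it.

1. Coat the plates with anti-CD3 at 2 µg/ml and anti-CD46 at 5 µg/ml. Culture the cells in RPMI with 10% FBS and IL-2 at 50 U/ml.

2. Divide each donor's cells among vehicle, 2 µM 25-HC, SyntheChol and both, keeping solvent equal.

3. At 36 hours, assay IL-10 and extract RNA from the same wells. Run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 against 18S, and normalise to each donor's vehicle.

4. Compare the combination with 25-HC alone. This comparison matters most. IL-10 returning while transcripts stay low would indicate likely bypass, but expect both to rise. That shows lost repression without measuring flux or identifying what restored IL-10, and cholesterol supply may still play a part.

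5. Follow recovery by giving 25-HC with the carrier but no cholesterol. Why repression lifts is unsettled: cholesterol may interfere with 25-HC action, or the supplement or its carrier may keep it out of the cells. Rescue by carrier alone would show that added cholesterol is unnecessary for the reversal.

6. Block the pathway independently with 5 µM atorvastatin, alone, with 250 µM mevalonate, and with SyntheChol. Atorvastatin lowers IL-10 and mevalonate prevents the fall, establishing a need for the pathway. The SyntheChol arm asks whether cholesterol can meet that need.

7. Address isoprenoids directly with prenyltransferase inhibitors, and by adding farnesyl or geranylgeranyl pyrophosphate to statin-treated cells.

Reserve cells from every cone for steps 5 to 7. With the expected qPCR result, write in your report that cholesterol supplementation reverses both SREBP-2 target repression and IL-10 suppression, and keep the isoprenoid experiments among your aims.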